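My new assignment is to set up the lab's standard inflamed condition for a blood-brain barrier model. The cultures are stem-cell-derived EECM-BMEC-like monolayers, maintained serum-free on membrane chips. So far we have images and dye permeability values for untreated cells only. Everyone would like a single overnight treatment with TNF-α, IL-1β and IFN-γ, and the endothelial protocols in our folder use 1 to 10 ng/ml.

The choice that matters most is the range I test. Those protocols could put me a hundredfold too high, leaving me to measure missing cells. With this mixture, I should expect activation around 10 pg/ml each, mostly broken barriers around 25, and cell loss from about 50. Synergy, lack of serum and cell type might all contribute, but the reason is unsettled.

First, I will compare 0, 1, 10, 25, 50 and 100 pg/ml per cytokine in our working medium for 16 to 20 hours. All dosing will be apical, since changing sides can change the response.

Second, I will survey each entire membrane by phase contrast while the cells are alive, scoring gaps as smaller or larger than a cell. This comes before any assay so that I cannot blame real holes on staining.

Third, I will collect lucifer yellow over one hour, because appearance alone misses leaks. The system permeability is Ps = Ct·V/(Ci·t·A), with collected concentration Ct, collected volume V, input concentration Ci, time t and membrane area A. Coated, cell-free chips give Pm, and 1/Pe = 1/Ps − 1/Pm gives the endothelial value.

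Fourth, I will grade each chip. In units of 10⁻³ cm/min, Pe up to 0.6 is tight, 0.6 to 1.5 is leaky, and anything higher is disrupted. Our controls should sit near 0.4 if these cutoffs suit us. I will report unassayable chips too, or the injury will look milder than it is.

Fifth, I will normalize ICAM-1 to same-day controls and read it beside nuclear counts.

Finally, I will propose two starting conditions, about 10 pg/ml for activation or trafficking and about 25 for barrier breakdown, adjusted to my results. The guidance covers only one line on one platform, and the cell loss is only qualitatively described. A new line, serum, single cytokines or flow will mean titrating again.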